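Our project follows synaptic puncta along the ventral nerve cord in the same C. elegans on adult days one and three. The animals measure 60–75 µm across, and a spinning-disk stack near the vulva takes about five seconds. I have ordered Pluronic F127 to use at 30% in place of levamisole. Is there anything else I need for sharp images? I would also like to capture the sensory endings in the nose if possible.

You also need uniform 30 µm polystyrene beads. Adults push through the gel at something like 120 µm per stack unless they are pressed firmly against glass. A mild squeeze over 40 µm beads still permits about 24 µm, far more than the distance between puncta. A 30 µm gap reduces your animals to 40–50% of their diameter and should limit mid-body movement to 1–2 µm.

Keep the beads suspended in F127 at 4°C. Place worms in 10 µL of buffer, surround the drop with suspension, and coat the coverslip. Within two minutes, press it down until one layer of beads supports it, then allow gelling at room temperature.

This works better in some labs than others, so measure five-second landmark shifts in several animals first. Small puncta may still need registration.

Free the worms with buffer within ten minutes. They generally recover well, but subtle neuronal effects are untested, so include day-three controls that have never been mounted.

The nose needs a different preparation, because the front 50 µm of the head escapes compression and swings by tens of microns.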